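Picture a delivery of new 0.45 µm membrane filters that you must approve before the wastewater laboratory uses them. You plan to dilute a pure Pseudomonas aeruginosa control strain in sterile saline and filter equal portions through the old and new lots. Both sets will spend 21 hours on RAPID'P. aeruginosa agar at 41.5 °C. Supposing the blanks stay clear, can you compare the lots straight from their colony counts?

Yes, you can. With treated effluent on this agar at this temperature, you would restreak first, because about a quarter of the coloured colonies won't grow again directly on the medium, and nearly all of those are other organisms. But look at what goes into your funnel: one known strain in sterile saline. There are no other species to mistake for it, so another day of plating buys you nothing. Count the colonies, divide the new lot's mean by the old lot's mean, and apply your usual acceptance limit.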